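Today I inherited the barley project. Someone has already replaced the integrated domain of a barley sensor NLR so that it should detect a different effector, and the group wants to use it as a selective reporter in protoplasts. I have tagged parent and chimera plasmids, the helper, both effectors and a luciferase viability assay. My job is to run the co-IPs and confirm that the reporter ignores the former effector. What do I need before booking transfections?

My first instinct is to look for an empty lane, but that could make me reject a good reporter. The beads collect whatever associates with any part of the sensor, even through other proteins, and we changed only one domain.

So I need another plasmid before I start, with the integrated domain cut out and its flanks fused. I will test all three sensors against both effectors together, after adjusting DNA amounts to give similar inputs. I will also check the purified replacement for binding by gel filtration.

The verdict has to come from activation. I will measure viability with the helper present, and include wells without helper and without effector. If only the intended effector causes death through the chimera, the reporter is selective between the two. Should the former effector still precipitate with the deletion while failing to bind the purified domain, I will record unproductive association elsewhere.

I know of this behavior only in a couple of rice receptors. The deletion lane will tell me whether our barley sensor shares it.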